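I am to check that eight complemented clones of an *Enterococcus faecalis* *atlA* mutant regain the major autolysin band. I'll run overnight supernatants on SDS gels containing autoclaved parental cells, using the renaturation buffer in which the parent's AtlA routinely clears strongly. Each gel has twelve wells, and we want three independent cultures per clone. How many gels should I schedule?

The obvious worry is that SDS will ruin the enzyme, but AtlA already refolds in this buffer.

I'm also scoring cuts by whether material disappears, and any signal needing a further event can miss activity that stops short of it. A minor hydrolase can leave normal walls looking untouched, probably because cross-links hold the pieces together, yet clear cells of a less cross-linked derivative. If I were hunting such enzymes, I'd want that substrate, both stripped of wall polymers and unstripped.

That failure, though, requires an enzyme too weak to clear parental material. My only target clears it strongly, so a clone restored to the parent's activity will show it.

I'll schedule three ordinary gels, one per set of cultures, each carrying the eight clones, the parent, the uncomplemented mutant and a size marker.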